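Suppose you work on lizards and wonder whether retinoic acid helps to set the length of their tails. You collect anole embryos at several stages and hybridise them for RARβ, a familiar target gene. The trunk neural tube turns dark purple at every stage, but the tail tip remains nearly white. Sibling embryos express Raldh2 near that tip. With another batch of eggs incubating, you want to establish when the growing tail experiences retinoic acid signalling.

Add a Crabp2 probe, and test both genes by blocking signalling in the lizard tail tip itself. Culture stage-matched tips with vehicle, with RAR and RXR antagonists, or with disulfiram to inhibit synthesis. The chick conditions are 24 hours with 5 µM antagonists or 1-10 µM disulfiram, but treat those as starting points and check that your tissue stays healthy. Develop the stains side by side. Then build your time course with whichever gene loses its tip staining under blockade.

Why go to this trouble when the trunk is so purple? A gene can report faithfully in one tissue and poorly in its neighbour. RARβ does exactly that in older chick embryos, staying faint in a tailbud where Crabp2 shows that signalling is active. Their response elements differ, DR5 for RARβ and DR1/DR2 for Crabp2, which makes them a sensible pair to try, although we do not know that this causes the discrepancy.

Your lizard may differ from the chick, and its tip could really be inactive. If neither gene passes, report that you detected no activity with these markers.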